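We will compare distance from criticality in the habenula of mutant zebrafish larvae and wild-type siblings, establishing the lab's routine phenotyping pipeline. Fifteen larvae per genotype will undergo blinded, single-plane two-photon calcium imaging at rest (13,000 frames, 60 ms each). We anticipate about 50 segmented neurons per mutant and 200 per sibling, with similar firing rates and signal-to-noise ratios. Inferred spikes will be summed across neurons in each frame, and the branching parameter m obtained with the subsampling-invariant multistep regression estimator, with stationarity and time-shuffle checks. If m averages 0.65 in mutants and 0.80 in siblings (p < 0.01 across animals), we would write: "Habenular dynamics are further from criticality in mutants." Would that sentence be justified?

I'll start with what these values mean in time. With 60 ms frames, m = 0.65 gives a decay time of about 140 ms, and 0.80 gives about 270 ms. The recording lasts 780 seconds, so it covers thousands of decay times. Blinding, testing across animals and checking stationarity deal with the obvious problems, but both estimates rest on the first few lags.

Each spike becomes a slow calcium transient, then noisy fluorescence, then an inferred event. Inference can smear one spike over neighbouring frames or turn noise into short runs of events. Neurons can also burst on their own. Each trace therefore contains shared network activity plus a private component with its own temporal correlation.

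Then I sum the traces. The shared autocovariance grows roughly as the square of neuron number, while the private part grows only linearly. Going from 200 neurons to 50 makes the private part about four times more prominent, even with identical firing rates and signal-to-noise ratios.

Does the estimator protect me? Its invariance holds when subsampling multiplies the correlations at all nonzero lags by one constant, which the fitted amplitude absorbs. That works for private noise that is uncorrelated between frames. If the noise persists for a few frames, I instead have two decays mixed in proportions that depend on neuron count. A faster private component would pull m down more in mutants, which is exactly the anticipated result. I don't know its size here, but nothing stated excludes it. Time shuffling destroys both components, so that check would pass either way, and a small p-value cannot distinguish a consistent bias from biology.

The sentence would not yet be justified. I would build count matching into the pipeline, repeatedly drawing the same number of neurons, about 50, from each larva, refitting identically and averaging within animals. If siblings fall to about 0.65, neuron count explains the difference. I would write the sentence only if a clear genotype gap survives that matching.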